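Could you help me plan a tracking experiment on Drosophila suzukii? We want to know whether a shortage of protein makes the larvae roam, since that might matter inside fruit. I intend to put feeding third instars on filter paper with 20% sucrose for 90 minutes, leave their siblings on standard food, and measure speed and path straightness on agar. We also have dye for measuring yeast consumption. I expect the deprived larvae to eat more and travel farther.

Your deprivation medium is 0.58 M sucrose, which is probably concentrated enough to draw water from a larva. In foraging third-instar D. melanogaster, the same treatment about doubles drinking, and crawling returns to about fed levels after 15 minutes on water without protein. Thirst is the likely driver in that species, so check for it in D. suzukii. Your two groups would not separate it from protein hunger, even if yeast intake rose.

1. Prepare four 90-minute treatments: standard food, paper soaked in 20% sucrose (200 g/L), water-soaked paper, and complete food containing 20% sucrose.

2. Keep all rinses brief and uniform, as a precaution against rehydrating the larvae before you measure them.

3. Track some larvae from each treatment. Use others for separate 15-minute dye assays of water and yeast intake. If your species behaves like D. melanogaster, both paper groups will crawl faster and eat more yeast, but of those two only the sucrose group will drink more. Normal yeast intake on the sweetened complete food would tie the appetite to missing nutrients.

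4. Give most of your effort to the rescue. Split a single sucrose-treated batch onto water or fresh 20% sucrose for 15 minutes, with identical rinses. Put fed larvae through the same handling, then measure speed and straightness in all three groups. The fresh-sucrose half matters because being moved and waiting might slow larvae by themselves.

5. Judge speed and straightness separately. Recovery only on water points to water balance or sugar load, since that transfer also ends sugar exposure. Recovery in both halves points to handling or time. If neither recovers, try a protein rescue next.

Report yeast appetite as its own result, and run the split in your first session, before making any claim that protein shortage causes roaming.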